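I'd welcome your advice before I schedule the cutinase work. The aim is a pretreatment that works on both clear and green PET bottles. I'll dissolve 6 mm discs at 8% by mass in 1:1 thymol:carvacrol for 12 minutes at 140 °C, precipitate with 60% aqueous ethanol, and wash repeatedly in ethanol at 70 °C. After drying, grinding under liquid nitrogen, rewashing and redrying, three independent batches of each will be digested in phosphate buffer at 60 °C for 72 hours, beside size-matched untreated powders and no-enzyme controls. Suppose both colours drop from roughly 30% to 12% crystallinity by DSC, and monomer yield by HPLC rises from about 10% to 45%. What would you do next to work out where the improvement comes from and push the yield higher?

I first wonder whether the hot phenols shorten the chains. Phenols are poor nucleophiles towards these esters, and twelve minutes at 140 °C without catalyst should cause little cleavage. Explaining a 35-point gain would take substantial breakdown, while washing removes small products and the no-enzyme controls reveal leftover monomer. I think this is a minor contributor.

Next I ask what size matching actually cancels. It equalises outer diameter, but precipitated PET can be porous while ground bottle is dense. Cutinase works at surfaces, so a severalfold difference in accessible area is plausible and could account for much of the gain. Lower crystallinity should help too, but this comparison cannot apportion the two.

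I would therefore accept the improvement for both colours and next compare untreated, precipitated and melt-quenched PET, adding precipitated material that has been melted and quenched to collapse its pores. I would sieve them alike and measure BET area, initial hydrolysis rate and crystallinity, subtracting cold crystallisation in the DSC. One intrinsic viscosity comparison would check chain length. If the dense amorphous powders match the precipitate, amorphisation is sufficient, and if they lag, porosity probably matters.

To raise the yield, I would take a time course of terephthalate, MHET, BHET and pH, then give stalled digests fresh enzyme, fresh buffer or fresh substrate separately. Recovery would point to enzyme decay, acidification or product inhibition, or a resistant residue, respectively. I would also run DSC on that residue, and try 65 to 70 °C if the enzyme is stable and recrystallisation stays slow.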